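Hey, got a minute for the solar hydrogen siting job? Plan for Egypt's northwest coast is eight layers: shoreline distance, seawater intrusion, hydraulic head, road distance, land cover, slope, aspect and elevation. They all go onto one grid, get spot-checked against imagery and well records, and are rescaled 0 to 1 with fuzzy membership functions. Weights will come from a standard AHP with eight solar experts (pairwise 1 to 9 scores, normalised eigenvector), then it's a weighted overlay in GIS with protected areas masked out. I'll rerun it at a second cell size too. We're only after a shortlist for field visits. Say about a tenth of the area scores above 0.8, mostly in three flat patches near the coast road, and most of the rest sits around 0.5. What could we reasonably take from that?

Each cell is compared with others under the same weights, but weighting errors cancel only between cells with similar attributes. Coastal and inland cells differ together in shoreline distance, road distance, elevation and hydraulic head, so coastal position is partly counted several times. A second cell size would not reveal this. However, moving a tenth of the total weight between layers changes any score by at most 0.1, and a gap by at most 0.2. With a gap of about 0.3, moderate disagreement should redraw edges and reorder the patches without erasing them. Proximity to water and roads is also a real advantage.

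Sunshine is assumed to cancel because it has no layer. That is reasonable along this coast, where annual irradiation probably varies by only several percent, too little to overturn a screening based on access and terrain.

The three patches are therefore a reasonable shortlist for field visits, as the places that best combine the chosen criteria under these experts' priorities. The scores are relative, so 0.8 is neither a probability of success nor a hydrogen yield, and 0.5 indicates middling or mixed attributes. Each patch's weakest layer should guide its visit, alongside checks on water supply, ground conditions and land availability.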